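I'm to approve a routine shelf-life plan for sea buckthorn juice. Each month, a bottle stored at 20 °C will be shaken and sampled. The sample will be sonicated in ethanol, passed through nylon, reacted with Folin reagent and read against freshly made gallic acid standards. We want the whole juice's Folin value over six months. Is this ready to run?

Reagent drift is the obvious worry, but fresh standards at every session cover it.

What stops me is that we throw something away before measuring, then report a total. Anything attached to the rejected material drops out of the account. Similarly, a digested protein complex can shed a heavily labelled fragment, which goes uncounted if only the main centrifugation peak is analysed.

Our filter catches pulp that probably still bears reactive compounds. I'd expect readings a fifth to a third low, and if storage shifts compounds onto particles, we would call that decay.

I'll send the plan back with the order changed, because a high-speed spin instead would probably lose at least as much. We should resuspend the extract, react it uncleared, and use the 0.22 μm Nylon 66 filter just before reading at 760 nm. Standards and blanks get filtered too, with all reaction times matched.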